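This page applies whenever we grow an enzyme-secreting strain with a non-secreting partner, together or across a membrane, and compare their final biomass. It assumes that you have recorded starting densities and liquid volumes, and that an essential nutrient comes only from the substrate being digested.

1. Calculate non-secretors' share of all cells, using density times volume, because they drain food even across membranes. Around 80% can stop Bacillus growing on protein, so waiting may not help.
2. For Bacillus rescue, give secretors the larger compartment. At equal densities, swapping volumes that differ fourfold turns 20% non-secretors into 80%.
3. Test several ratios and substrate concentrations in one layout, because results vary between labs and organisms. Some mixtures outyield pure secretors.
4. Track every culture to its plateau, because slow mixtures may catch up.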